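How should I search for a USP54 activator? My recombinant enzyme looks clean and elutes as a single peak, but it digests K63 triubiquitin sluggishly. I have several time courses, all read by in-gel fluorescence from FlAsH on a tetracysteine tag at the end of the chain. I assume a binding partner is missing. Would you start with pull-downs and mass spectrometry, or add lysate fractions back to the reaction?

The FlAsH on your chains is what stands out, because that label impairs USP54. Your evidence for a missing partner is a low rate, and the assay itself may be producing it.

Before starting either search, digest plain K63 triubiquitin beside your fluorescent stock, keeping conditions identical, and compare them by Coomassie. Try 3 µM chains and 300 nM enzyme over an hour. If the plain chains are cut readily, the sluggishness gives you no reason to propose an activator.

Should you still want a fluorescent assay for screening fractions, remake the chains with one cysteine in a C-terminal tail on the proximal ubiquitin, and couple TAMRA–maleimide to it. Confirm that they are cleaved like plain chains before you tune the enzyme concentration.

I would not try to rescue the existing data. No correction factor is established, and extra enzyme only masks the interference. Desalting may also fail, since it is unclear whether bound or free dye does the harm. Let the rate on unlabeled chains decide whether there is anything left to explain.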